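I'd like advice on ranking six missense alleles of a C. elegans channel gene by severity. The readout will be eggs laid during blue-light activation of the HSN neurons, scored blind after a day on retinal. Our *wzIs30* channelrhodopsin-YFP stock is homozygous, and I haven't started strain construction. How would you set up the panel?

Your ranking assumes that the shared tool strain adds nothing of its own. When standard material does contribute, its share is silently included in the measurement. Bacterially produced proteins can arrive already phosphorylated, probably by the host, inflating the apparent work of a kinase added later.

Here, carrying two copies of *wzIs30* leaves some animals with misdeveloped HSNs, through an unknown mechanism. Alleles may differ in susceptibility, so a mild one could rank as severe despite matched controls.

Keep each allele, and wild type, as two otherwise identical strains, one homozygous for the transgene and one without it. For every assay, mate males of the first to hermaphrodites of the second and score fluorescent, heterozygous daughters. Look at HSN morphology in all seven genotypes, and leave any with abnormal neurons out of a signaling-based ranking.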